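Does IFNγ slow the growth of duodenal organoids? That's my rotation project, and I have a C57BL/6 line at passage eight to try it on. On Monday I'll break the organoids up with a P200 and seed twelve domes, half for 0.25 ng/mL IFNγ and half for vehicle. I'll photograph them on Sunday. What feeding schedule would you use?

Most people would mix the cytokine into Monday's first feed and keep it there until Sunday. That can make a tolerated dose look toxic. Tissue that has just been torn establishes less well in IFNγ, whereas after 90 minutes of rest it tolerates your concentration. The vehicle domes never experience that combination of insults, so they can't correct for it.

On Monday, therefore, feed all twelve domes ordinary growth medium without cytokine. On Tuesday, 24 hours after splitting, count the organoids that have formed and begin IFNγ or vehicle. Replace both media on Thursday. On Saturday, go back to ordinary medium, because a fifth day of exposure can shrink the stem cell pool. Treat four days as a practical compromise with no guarantee.

In Sunday's photographs, use area to judge growth and number to judge establishment and survival.

Monday's rest matters most. Its length has been worked out in only one laboratory, so dose some spare domes immediately, with their own vehicle controls, to see how your line behaves. If Tuesday's dosing also costs you organoids, extend the rest or reduce the concentration.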